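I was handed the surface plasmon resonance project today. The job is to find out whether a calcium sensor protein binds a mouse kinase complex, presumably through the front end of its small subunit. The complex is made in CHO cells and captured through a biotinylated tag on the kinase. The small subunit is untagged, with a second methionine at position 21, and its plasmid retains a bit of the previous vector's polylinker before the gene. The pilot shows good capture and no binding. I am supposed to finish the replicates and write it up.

Before any replicates, I need to remove that polylinker and compare the product with a subunit deliberately started at Met21. Leftover bases may favor a downstream start, so the chip could be covered with well-assembled complex that lacks the very segment I am testing. Good capture only vouches for the tagged kinase, and repeating the run would repeat the error.

My forward primer gets a clamp, the cloning site, a Kozak element and the beginning of the gene, nothing else. I will leave residue 2 alone and keep tags off that end, since either change could disturb binding. Both plasmids get sequenced from promoter to downstream junction.

Twenty residues at 0.11 kDa each is 2.2 kDa, so I will run old, new and deleted complexes together on a Tricine gel. I want a single band above the deletion. Anything ambiguous goes for mass spectrometry.

Then I will titrate the sensor over kinase alone, intact complex and deleted complex. Evidence against such leaders is slim, and ours may be innocent. Still, I will only report no binding with demonstrably intact protein.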